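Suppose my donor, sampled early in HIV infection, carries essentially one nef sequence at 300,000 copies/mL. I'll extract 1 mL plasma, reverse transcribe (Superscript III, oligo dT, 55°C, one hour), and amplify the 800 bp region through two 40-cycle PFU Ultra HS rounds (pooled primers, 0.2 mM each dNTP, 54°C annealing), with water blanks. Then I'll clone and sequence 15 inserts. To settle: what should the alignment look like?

The 15 inserts should be nearly identical, with most matching the consensus exactly and perhaps one or two carrying a lone substitution.

Could reverse transcription and 80 cycles manufacture apparent diversity? Very little. Both rounds plateau, so there are only roughly 30 to 40 real doublings. At roughly one error per million bases per doubling for Pfu, plus one per 20,000 bases for reverse transcription, I expect about one artefact across all 12,000 bases sequenced. Error rates would need to be at least tenfold higher to make this population look diverse. With thousands of starting templates, clones are also unlikely to share an error, so the consensus will be the donor's nef sequence.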